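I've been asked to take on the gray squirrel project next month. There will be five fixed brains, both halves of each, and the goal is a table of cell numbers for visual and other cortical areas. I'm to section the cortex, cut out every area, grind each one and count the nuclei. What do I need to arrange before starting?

My first instinct is to section everything and trust the sums. But dissected sections can total less than whole cortex, and I don't know whether squirrel tissue will.

I'll count one cortex per animal unsectioned, matching borders and white matter. In a few pairs, I'll add the sectioned side's white matter and trimmings within that outline. No gap means no correction, and a gap that closes means restoring only missed gray matter. If one consistently remains, I'll first try multiplying each area by that squirrel's intact total divided by its matched sectioned sum, keeping the raw counts too.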